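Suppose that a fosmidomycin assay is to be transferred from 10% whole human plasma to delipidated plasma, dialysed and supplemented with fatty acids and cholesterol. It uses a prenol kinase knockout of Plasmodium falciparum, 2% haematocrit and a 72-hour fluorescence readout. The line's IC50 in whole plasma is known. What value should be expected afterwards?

Changing the nutrients around an inhibited pathway invites the question of whether a workaround has been hiding the inhibition, much as crawling hides a mouse's poor balance in a timed beam crossing. Ordinary parasites have one. They salvage a plasma lipid, probably geranylgeraniol, and their IC50 falls roughly threefold on delipidation, although neither that treatment nor lipid-rich albumin medium ends salvage.

The workaround needs both external prenols and the enzyme that phosphorylates them. This line lacks the enzyme, so extraction takes away something that it was already unable to use. Expect little change, and keep the dilutions centred on the line's own established IC50.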